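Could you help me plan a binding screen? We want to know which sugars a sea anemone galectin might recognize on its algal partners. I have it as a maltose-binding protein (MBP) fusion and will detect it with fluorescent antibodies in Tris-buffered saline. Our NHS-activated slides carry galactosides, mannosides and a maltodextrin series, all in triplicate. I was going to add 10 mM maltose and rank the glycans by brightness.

MBP binds malto- and isomalto-oligosaccharides itself, so a bright spot can belong to either half of your fusion. On epoxy slides probed with antibody-precomplexed protein in PBS, 10 mM maltose leaves tag signal on maltotriose and longer maltodextrins, whereas maltotriose removes it. Your surface and buffer differ, but the swap is an easy precaution.

Make up the fusion and antibodies in binding buffer containing 10 mM maltotriose in place of maltose. Keep competitor present while washing. There is no established best wash, but you could use 1 mM maltotriose.

On two further arrays, run MBP alone with and without maltotriose, matching the galectin fusion's molarity and detection. This tells you whether the block works on your slides, since the maltodextrins should be bright without competitor and blank with it. If some stay bright, leave them out of the analysis or move the galectin to another tag. Then rank only the glycans that are positive in all three spots and negative in the blocked MBP control.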